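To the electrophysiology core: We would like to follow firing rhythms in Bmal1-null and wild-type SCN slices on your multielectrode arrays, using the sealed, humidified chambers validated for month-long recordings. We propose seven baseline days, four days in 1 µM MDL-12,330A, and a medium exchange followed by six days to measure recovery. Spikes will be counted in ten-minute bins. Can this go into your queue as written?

Reply: Evaporation is what most users fear in a long run, but those chambers are validated well beyond your schedule.

What gives me pause is that recovery is tested only once, in tissue that depends on its connections to generate any rhythm at all. Such tissue can fail to resume under conditions that are quite sufficient for cells with their own clocks. A healthy control trace then lends false authority to a negative result.

Your wild types could thus appear to certify the exchange while the mutants remain stalled, and you might report that cyclase inhibition permanently abolishes their firing rhythm. For spikes on arrays, this is only a suspicion. It comes from limited PER2::LUC evidence: after prolonged MDL-12,330A or H-89, wild-type explants recover immediately, but Bmal1-null explants generally restart only after a second washout. Since the cause is unknown, I can't assume that your preparation escapes it.

Please add a second complete exchange into warm, drug-free medium after your six days, followed by at least seven more days of recording. Give both genotypes and vehicle controls the same exchanges. Include some mutants that receive fresh drug each time, to test whether the disturbance alone starts them cycling. We will compare repeated firing peaks with each slice's own baseline and report recovery separately for each exchange, which should show whether one was enough.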